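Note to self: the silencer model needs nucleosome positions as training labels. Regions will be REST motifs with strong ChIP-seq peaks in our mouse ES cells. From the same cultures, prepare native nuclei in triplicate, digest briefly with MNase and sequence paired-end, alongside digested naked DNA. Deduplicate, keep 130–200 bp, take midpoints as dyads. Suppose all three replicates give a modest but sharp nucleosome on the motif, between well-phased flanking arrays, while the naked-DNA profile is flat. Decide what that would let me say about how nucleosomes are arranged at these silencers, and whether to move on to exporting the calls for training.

A flat naked-DNA profile argues against MNase sequence preference as the source of the central peak, while agreement across three replicates after deduplication makes sampling noise and PCR jackpots unlikely. Something in the nuclei is protecting that DNA. Does it have to be a histone octamer?

These regions were chosen for strong REST binding, and REST recruits large corepressor assemblies through SIN3 and CoREST. In native nuclei under brief digestion, such a complex, together with incompletely trimmed DNA on either side, could leave fragments of 130 to 200 bp. Results differ between labs on whether such fragments arise, but if they do, their midpoints would be called dyads automatically. Naked DNA lacks both REST and histones, so it cannot distinguish them.

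The shape does not settle it either. Bound REST acting as a barrier would explain the phased flanks, and a protein anchored to the motif would give a sharp central footprint when regions are aligned on that motif. Yet a fragile nucleosome, or one present in cells where REST is unbound, could also give a modest peak.

Would heavier digestion decide it? Both a fragile nucleosome and a REST complex might vanish, so that result would remain ambiguous. Narrowing the size window would likewise leave the protein unidentified.

What I could claim is that phased arrays flank a protected particle of unknown composition. Labelling that particle a nucleosome risks a systematic error at the most recognisable sequence in the training set, teaching the model that REST motifs position nucleosomes exactly where they may exclude them.

I would hold the export for one experiment: H3 immunoprecipitation from the same kind of brief digest, sequenced alongside its input, with the flanking nucleosomes as the internal benchmark. If central fragments are recovered about as efficiently as flanking ones, I would export the central calls as partially occupied nucleosomes, without claiming that REST binds the same molecules. If they are strongly depleted, I would export only the flanking dyads, and if recovery is intermediate, I would mask the centre as unknown.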